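Read hastily, a weak signal in an RNA polymerase screen means a weak enzyme. But such screens commonly use the slightly alkaline buffer perfected for the standard T7 enzyme, and some candidates make far more RNA near pH 6.5. Whenever the reference sets the conditions, a score partly measures how closely a candidate shares its preferences.

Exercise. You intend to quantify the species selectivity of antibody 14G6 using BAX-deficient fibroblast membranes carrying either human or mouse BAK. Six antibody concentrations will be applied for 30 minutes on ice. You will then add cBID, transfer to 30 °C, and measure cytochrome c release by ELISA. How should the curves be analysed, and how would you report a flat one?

Solution. Before fitting anything, notice that the reference protein's routine governs both curves, so their separation may reflect that routine. Human BAK takes the place of T7, mouse BAK is the candidate, and ice is the alkaline buffer.

Mouse BAK binds this antibody roughly ten times more slowly, possibly because a loop beside the epitope must be displaced. After cold incubation, much remains free, and a flat curve would be misread as no reactivity. Unlike a polymerase's output, this response is a one-way switch, so the later transfer to 30 °C cannot repair matters.

Move the warmth ahead of the activator. Pre-incubate both species for 30 minutes at 30 °C, alongside the ice series, with concentrations spanning 0.1 mg/mL. Include warmed controls without cBID, and check by native gel shift that binding has plateaued. Estimate selectivity from the warm curves, expecting that mouse BAK may still need more antibody because its affinity is lower. Report each result with its pre-incubation temperature, and label a flat curve obtained only on ice as inconclusive.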